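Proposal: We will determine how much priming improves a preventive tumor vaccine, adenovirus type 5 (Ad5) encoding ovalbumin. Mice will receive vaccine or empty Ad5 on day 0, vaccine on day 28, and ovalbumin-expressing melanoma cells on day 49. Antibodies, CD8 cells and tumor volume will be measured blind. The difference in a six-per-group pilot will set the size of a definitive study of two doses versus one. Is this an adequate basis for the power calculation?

Review: A power calculation inherits any bias in its baseline, and this baseline comes from animals previously exposed to the vehicle of their own treatment. When a sham provokes defenses against that vehicle, the measured effect combines benefit to the treated group with harm to the controls. More replicates only estimate the mixture more precisely.

Empty Ad5 is such a sham. In mice it usually depresses, and can erase, antibody and CD8 responses to an antigen subsequently encoded by Ad5, and protection may fall as well. The pilot is therefore likely to overstate what priming adds. Since required numbers scale with the inverse square of the effect, a twofold overestimate would leave you with about a quarter of the mice needed to compare two doses with a true single dose. Published outcomes conflict, and include occasional antibody increases, so use the pilot to check this.

Please add a buffer-then-vaccine arm as the primary comparator, and a buffer-only arm for baseline tumor growth, with matching routes and dates. Estimate the vector's effect as empty-first minus buffer-first, with two-sided confidence intervals, separately for log titers, CD8 cells and tumor volume. These need not move together. Then size the definitive study for two vaccine doses against buffer followed by vaccine, using the variability in those arms and the smallest gain that would justify an extra injection.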